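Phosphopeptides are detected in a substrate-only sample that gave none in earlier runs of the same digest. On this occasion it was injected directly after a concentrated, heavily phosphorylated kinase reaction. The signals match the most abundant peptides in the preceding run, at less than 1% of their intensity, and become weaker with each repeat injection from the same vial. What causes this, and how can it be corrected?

This is almost certainly carryover from the kinase reaction. Peptides retained in the injector or column elute in later runs, and the decline across injections from one vial argues against contamination of the sample itself.

To confirm it, inject a solvent blank after the kinase reaction and look for the same masses and retention times. Then work through these steps:

1. Run two or three washes cycling up to 80 to 90% acetonitrile with 0.1% formic acid, since the trap and analytical column are the usual reservoirs.
2. Replace the needle wash and extend the rinse. If a gradient run without switching the injector is clean but an injected blank is not, clean the needle and loop and inspect the rotor seal.
3. If multiply phosphorylated peptides persist, inject about 50 mM citrate to release them from metal surfaces, diverting it from the source. Replace the trap if that fails.
4. Once a blank is clean, rerun a fresh aliquot of the control. Don't simply subtract the carryover, because it changes with each run.

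In future, run controls first and the most phosphorylated samples last, with blanks between them, and dilute the kinase reaction about tenfold. Around 100 to 200 fmol of a single protein digest is usually plenty for nanoLC. Check with a BSA digest too, as it can displace peptides that a solvent blank leaves behind.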